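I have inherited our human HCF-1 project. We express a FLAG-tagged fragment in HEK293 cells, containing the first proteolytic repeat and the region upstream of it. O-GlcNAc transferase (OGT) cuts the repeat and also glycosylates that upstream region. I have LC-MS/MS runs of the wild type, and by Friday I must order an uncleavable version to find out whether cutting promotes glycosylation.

Swapping the cleavage-site glutamate for glutamine would mislead me. That change tightens OGT binding and can itself lower upstream glycosylation, probably by trapping the enzyme. I will block docking instead, changing repeat threonines 17, 19, 21 and 22 to alanine and keeping glutamate 10, since the upstream region recruits OGT independently. A second construct will lack the repeat. If both stay uncut and match the wild-type precursor and product in glycoform fractions, cutting matters little. Trapping in cells is only inferred, so I will include the glutamine mutant purely for comparison.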